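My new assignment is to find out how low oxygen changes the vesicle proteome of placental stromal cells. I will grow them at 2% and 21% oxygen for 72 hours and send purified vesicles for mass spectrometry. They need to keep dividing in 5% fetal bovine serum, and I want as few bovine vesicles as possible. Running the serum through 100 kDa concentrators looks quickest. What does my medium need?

Filtering would remove most serum protein, and it slows stem cells, presumably by removing growth factors. I could end up comparing two struggling cultures.

Precipitation clears particles similarly and preserves adipose stem cell growth. I'll incubate serum with 10% polyethylene glycol (PEG) 6000 at 4°C overnight, pellet at 1,500 × g for 30 minutes and feed 5% sterile-filtered supernatant.

Placental cells could behave otherwise, and PEG might alter cargo, so I'll pilot cell counts and PEG-only controls at both oxygen levels. I'll use PEG if those pass, and ultracentrifuge diluted serum if not.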